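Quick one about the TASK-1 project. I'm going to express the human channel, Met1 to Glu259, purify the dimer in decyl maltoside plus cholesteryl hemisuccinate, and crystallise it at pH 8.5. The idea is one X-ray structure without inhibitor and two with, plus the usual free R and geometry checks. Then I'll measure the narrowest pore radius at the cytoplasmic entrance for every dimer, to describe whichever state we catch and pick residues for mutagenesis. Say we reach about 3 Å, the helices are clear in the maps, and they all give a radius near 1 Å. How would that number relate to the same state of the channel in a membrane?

A 1 Å radius is smaller than a water molecule, at about 1.4 Å, and far too small for hydrated potassium, so you'd have caught a closed entrance. Since helices near the protein surface form it, I'd ask whether crystal neighbours could have pushed them together. Lattice contacts are generally weak, though, and are more likely to select an accessible state than to build a new, well-ordered gate. Agreement across all the dimers, with and without inhibitor, also argues against local distortion, particularly wherever their packing differs. Packing could affect which state you catch, but you're asking about the geometry of that same state.

I'd therefore expect it to have about the same radius in a membrane and to be nonconducting there too. Report roughly 1 Å, allowing a few tenths of an ångström for side-chain placement at 3 Å resolution and for thermal motion. The number doesn't say how often the channel occupies that state, but the residues lining the constriction are sound choices for your mutagenesis.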